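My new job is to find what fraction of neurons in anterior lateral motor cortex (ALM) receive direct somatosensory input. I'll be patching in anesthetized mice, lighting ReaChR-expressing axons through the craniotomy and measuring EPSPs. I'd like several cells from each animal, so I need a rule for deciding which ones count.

An EPSP alone won't do, since it could be relayed. Here, early EPSPs survive topical TTX, so I can calibrate timing against survival.

I'll measure onset at 10% of peak (2 ms flashes, 20 mW, 400 µm spot), apply 1 mM TTX, verify spike block and retest. Survivors count as connected. Skipping 4-AP is less secure, so I'll add 100 µM in several cells and drop it only if no lost EPSP returns.

Provided the groups' pre-drug latencies separate, I'll infer further connections without drugs, under identical light, from onsets below ALM's 5 ms cutoff.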